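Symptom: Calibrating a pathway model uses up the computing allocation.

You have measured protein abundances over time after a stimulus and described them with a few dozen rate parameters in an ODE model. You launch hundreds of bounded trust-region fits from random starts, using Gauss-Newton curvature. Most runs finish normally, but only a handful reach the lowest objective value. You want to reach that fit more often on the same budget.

Time courses record only a few species, so many parameter combinations fit almost equally well, and approximate curvature is unreliable. Solving each trust-region subproblem exactly seems free beside integration, yet usually yields fewer successes per gradient evaluation, probably because the step follows those curvature errors.

Remedy: Select the two-dimensional subspace solver. Given gradient g, approximate Hessian B and radius Δ, it works as follows.

1. Set D = diag(√v), where v holds distances to the bounds that −g points toward. Form ĝ = Dg and H = DBD + diag(|g|).
2. Orthonormalize ĝ and the Newton direction −H⁺ĝ, obtained by SVD, into Q.
3. Minimize ĝᵀQq + ½qᵀQᵀHQq with ‖q‖ ≤ Δ, and move by DQq.
4. If that crosses a bound, take whichever truncated, reflected or constrained gradient step predicts the greatest decrease.

Keep bounds finite and plausible.

Experience differs between labs, so pilot both solvers from identical starts. Count finishes within two negative log-likelihood units of the best pooled fit, both outright and per gradient evaluation. Retain the exact solver if it clearly wins.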